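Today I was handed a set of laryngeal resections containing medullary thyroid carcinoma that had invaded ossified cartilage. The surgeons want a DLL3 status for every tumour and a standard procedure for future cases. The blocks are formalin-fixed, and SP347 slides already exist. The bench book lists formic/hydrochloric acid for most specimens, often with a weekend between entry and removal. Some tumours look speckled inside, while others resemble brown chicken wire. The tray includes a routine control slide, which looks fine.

The natural first move is to count everything brown as positive, reasoning that acid can only have reduced the signal. I cannot rely on that. A day or two in this mixture can weaken true staining and also give negative cells stained membranes, despite prior fixation. The routine control never went through the bath, so it cannot expose either change.

First I will establish the solution and exposure time for every block. Then I will record cytoplasmic and membranous staining separately, using fresh sections where the slides are old. Granular cytoplasm is the typical genuine pattern and supports a positive call.

The decision that matters most concerns the chicken wire. If staining is purely membranous after prolonged strong acid, I will write "indeterminate, possible decalcification artefact", even if every cell stains. Those cases stay off the positive list. I cannot call them negative, because real signal may be gone.

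To settle them, I will request undecalcified tumour from the same resection, or tissue from a validated gentle process. Restaining the treated blocks would undo nothing.

For future cases, formic acid/sodium formate at pH 2.2 looks a better candidate. I will put replicate negative, low-expressing and higher-expressing material through each process for our real exposure times, alongside matched material given only 24 hours in neutral buffered formalin. The negative is what will reveal false staining.

Two readers will calculate H = 1 × percent weak + 2 × percent moderate + 3 × percent strong, giving 0–300, and note localisation, which the score ignores. I will accept a process only if negatives remain negative, low expressers remain detectable, the pattern holds and shifts are comparable to replicate and reader variation.

The evidence is thin, covering one antibody and a few cell lines. I have no correction factor, and short exposures or EDTA would need their own check.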